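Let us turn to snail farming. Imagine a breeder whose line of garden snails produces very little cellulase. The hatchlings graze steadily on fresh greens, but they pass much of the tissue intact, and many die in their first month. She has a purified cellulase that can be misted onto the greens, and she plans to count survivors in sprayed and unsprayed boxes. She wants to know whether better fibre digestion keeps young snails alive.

She should compare four sprays: carrier alone, working cellulase, heat-killed cellulase and an unrelated protein such as albumin. All need the same wetting agent, and all three proteins must be applied at the same mass.

Why bother, when the mist adds so little protein to a leaf? Think about what the snail actually gets. Most of the leaf's protein passes through still wrapped in cell walls, while the sprayed protein is there for the taking. Even dead enzyme may carry some hatchlings through, and sprayed versus unsprayed would count them as successes of digestion.

She should therefore pencil in both protein controls midway between carrier and working enzyme, and set up enough boxes to detect those narrower differences. After checking that the heated enzyme really is dead, she fits a Cox model allowing for shared boxes. Working versus dead enzyme answers her question, and albumin versus carrier reveals the value of protein alone.

We are extrapolating from sparse insect evidence, so a small preliminary rearing should check that midpoint in snails.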